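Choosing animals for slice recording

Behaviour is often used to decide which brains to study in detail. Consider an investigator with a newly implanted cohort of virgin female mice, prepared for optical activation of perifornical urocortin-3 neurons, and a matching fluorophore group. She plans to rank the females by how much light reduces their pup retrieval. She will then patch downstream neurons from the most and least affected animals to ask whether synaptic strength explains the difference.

A virgin's first unstimulated encounter with pups can establish parenting that this stimulation no longer overrides. Taking baselines first could therefore fill the "least affected" group with susceptible mice. Keep females pup-naive and test ON, OFF, ON, treating controls identically and expecting the deficit mainly in the last session. Rank by OFF minus second ON, less the control mean of that difference. Evidence for the order effect is limited and the ranking is unvalidated, so before patching, check that scores spread more widely than in controls and agree with latency changes.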